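When observations from different modes of behaviour are pooled, the result need not describe any of them. Consider trained mice choosing between left and right. While attentive, they tend to switch sides after an error. During lapses they stick to one side and accumulate mistakes, so the combined record suggests that they repeat errors. Sorting trials by state separates the two habits.

**Worked case**

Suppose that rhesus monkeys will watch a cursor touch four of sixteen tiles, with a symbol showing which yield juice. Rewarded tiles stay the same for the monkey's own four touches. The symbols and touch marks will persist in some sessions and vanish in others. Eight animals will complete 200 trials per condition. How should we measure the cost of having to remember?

An overall error rate would again merge possible strategies, letting one error-rich mode colour the description of all the rest. The counterpart of the lapsing mouse would be a monkey that retraces every touch when the marks vanish. Its errors would inflate estimated forgetting, although it had retained all four locations.

A minority of adult humans do just this when a demonstration is hidden, despite understanding the task. The reason is unknown, and in monkeys it is only a suspicion. Check it by sorting individuals, where the mouse analysis sorts trials. Include demonstrations with zero to four hits, discard all-hit trials from the classification, and flag animals that match the whole set on at least half the others. With two hits remembered and two guesses, chance matching is 1/91. Compare conditions with and without flagged animals. If they drive the gap, it should largely disappear, and should not be reported as a general memory cost.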